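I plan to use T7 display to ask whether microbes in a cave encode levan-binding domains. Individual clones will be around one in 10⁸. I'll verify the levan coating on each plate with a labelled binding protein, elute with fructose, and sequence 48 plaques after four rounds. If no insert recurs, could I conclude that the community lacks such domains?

Best answer: Many people would suspect that the levan had washed off, but your coating check covers that.

The weakness is that you would infer absence from one observation at a habitual cutoff. Whatever emerges more slowly than the cutoff allows is counted as missing. Antibiotic plates read at two days can show no sulfonamide-resistant E. coli, simply because those colonies take up to a week. Your fourth-round plaques could be equally premature, making a community with binders appear to have none.

Multivalent display and sugar elution don't guarantee speed, and T7 panning on glycans can net only about 15-fold per round. A real binder would then be one in 2,000 when you sample, so finding no repeats is expected either way. It takes six or more rounds to reach 10%. Run eight, with a parallel control containing a known binder at one in 10⁸. If the control appears and yours stays blank, report only that no binders were recovered under those conditions.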